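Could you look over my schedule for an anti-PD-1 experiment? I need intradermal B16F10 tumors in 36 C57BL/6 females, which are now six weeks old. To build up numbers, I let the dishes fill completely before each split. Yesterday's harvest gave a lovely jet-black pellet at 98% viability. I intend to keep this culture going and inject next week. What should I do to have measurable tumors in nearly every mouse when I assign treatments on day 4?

The most useful change is to retire that culture and thaw another vial today. You want a gray or white pellet, odd as that sounds for a melanoma. B16F10 cells left to fill their dishes become black and dendritic, and they establish tumors less well. They have probably shifted toward differentiation and slower growth, which your 98% viability cannot reveal. Your mice are young enough to wait.

1. Start the new vial in DMEM with 10% serum, make the first split at 50–60% confluence, and allow three to five passages.
2. Never let a dish reach 80%, roughly 6 × 10^6 cells on a 10 cm plate. A seeding of 1.5 × 10^6 can get there by the next day, so time your own cells and build numbers with extra plates.
3. Look at the pellet whenever you centrifuge. Black means starting over, whatever the viable count. Watch also for branching cells and darkening medium.
4. Shave the mice at seven to nine weeks old, and leave out any with gray or black skin. Growing hair thickens the skin and encourages leaks.
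5. Confirm at least 95% viability, hold the suspension on ice, and use it within an hour.
6. Deliver 2 × 10^5 live cells intradermally. Tug the skin gently. A bleb that stays behind is too deep.
7. Measure on day 4, expecting mostly 2–4 mm tumors, with more than 90% of mice above 2 mm. If you fall short, revisit pellet shade, confluence, counts, viability, and needle depth.

Decide now to exclude tumors under 2 mm before randomizing, since they seldom pass 5 mm by day 12. Also check that 36 mice can accommodate exclusions and an untreated day 12 spread of about 5–15 mm.

The size of the penalty from dark cells is not well established, so keep pellet photographs alongside your caliper readings.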